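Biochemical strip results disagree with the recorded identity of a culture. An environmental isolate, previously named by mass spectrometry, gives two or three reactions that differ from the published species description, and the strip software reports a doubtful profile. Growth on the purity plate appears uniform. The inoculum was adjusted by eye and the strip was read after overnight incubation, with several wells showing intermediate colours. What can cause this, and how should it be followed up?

The likeliest cause is the strip run itself, since an inoculum judged by eye and intermediate colours suggest the wrong cell density or too short an incubation. Next comes ordinary strain variation or poor coverage in the strip database, both common with environmental isolates. A wrong original name, a labelling error or a hidden mixture is less likely.

1. Subculture one colony and repeat the mass spectrometry, checking that the best match is strong and well clear of other species. Confirm that Gram stain, oxidase and catalase results suit the strip.
2. Repeat the strip from a fresh culture, measuring the specified McFarland density and including a control strain. Check reagent dates and oil overlays.
3. Incubate as instructed, extending to 48 hours where permitted. Make sure the isolate grows well at that temperature, as many prefer 25 to 30 degrees. Enter ambiguous wells as undetermined.
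4. Compare the runs. Discrepancies that disappear were technical, while a failed control implicates the kit or method. Stable differences with a strong spectral match usually mean strain variation, since descriptions often rest on few strains and different methods. However, a close relative missing from the spectral library can sometimes score well as the listed species. This varies by genus and library, so check that yours includes the nearest relatives.
5. If the identity remains doubtful and matters, sequence the 16S rRNA gene, adding gyrB, rpoB or a genome for close relatives.

Two or three atypical reactions alone do not justify renaming the culture.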